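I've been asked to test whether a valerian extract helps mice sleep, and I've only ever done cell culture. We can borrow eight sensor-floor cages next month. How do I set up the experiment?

I'd run a crossover, giving each mouse both valerian and vehicle so that it serves as its own control. Start animal ethics approval now, and recruit a trained handler for dosing.

Use eight C57BL/6J mice aged 10 to 12 weeks, four of each sex, singly housed on a 12:12 light cycle. After a week in the facility, allow three days to settle into the sensor cages, then record two baseline days. Accustom them to handling and vehicle dosing beforehand.

A reasonable starting design is vehicle, 100 and 300 mg/kg extract, and a positive control such as suvorexant at 30 mg/kg, all by gavage at 10 mL/kg. Use one extract batch, free of ethanol, suspended in 0.5% methylcellulose. Balance the order, code the tubes, and leave three or four days between doses. Allow three weeks in the cages, or drop the lower dose if the loan is shorter.

Dose just before lights off, when mice are mostly awake and have room to sleep more. Choose total sleep over the next four hours as your primary outcome, and compare treatments within mice. Eight animals will only reveal fairly large effects.

The floors infer sleep from movement and breathing, so sedation can fool them, and by different amounts for different drugs. Confirm with EEG/EMG before concluding that valerian adds sleep or matches your positive control. Keep bedding thin and equal, since deep bedding muffles the signal.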